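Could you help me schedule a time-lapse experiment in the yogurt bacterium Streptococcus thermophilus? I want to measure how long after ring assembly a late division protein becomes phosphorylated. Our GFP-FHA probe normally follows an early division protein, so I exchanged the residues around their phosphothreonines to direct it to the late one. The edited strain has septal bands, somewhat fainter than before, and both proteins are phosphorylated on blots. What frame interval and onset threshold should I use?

Establish whose phosphorylation those bands show before choosing either. A fainter band is just what you could see if the early protein still recruited the probe and the late one recruited nothing. You would then be timing the wrong protein. Swapping motifs leaves any second binding surface in place, and the early protein may still supply most of the accessible phosphothreonine. Your blots show that the chimeras are phosphorylated, but cannot show which is bound.

1. In the edited strain, replace each protein's phosphorylated threonine with alanine in turn. If only the early site is needed for the band, the probe has not switched. Check morphology in your time-lapse medium, since abnormal septa complicate the reading.

2. Image FHA domains with differing peptide preferences. If they all follow the early protein, suspect its abundance, accessibility or slow dephosphorylation.

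3. Model the probe against both complete phosphoproteins. Compare interfaces and predicted aligned errors, because both may receive good overall scores. Seek a contact outside the motif that only the early protein makes.

4. Mutate that contact on the protein, on the probe, and on both, borrowing loop residues from a non-recruiting homolog if useful. See whether each change weakens the band and the combination weakens it further. Verify phosphorylation and probe abundance, and look for bright aggregates that could drain the septal signal.

5. With the early phosphosite removed, try other domains or transfer the extra surface together with the motif. Require the new signal to disappear without the kinase or the late protein's threonine.

6. Restore the early site and repeat the dependence tests, since you want the timing of normal division.

Evidence for these explanations is limited, and neither retargeting strategy has been shown to work. If a probe passes, use a pilot movie to choose an interval well below the delay, and set the threshold from the late protein's alanine control. If none passes, these movies cannot give you that delay.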